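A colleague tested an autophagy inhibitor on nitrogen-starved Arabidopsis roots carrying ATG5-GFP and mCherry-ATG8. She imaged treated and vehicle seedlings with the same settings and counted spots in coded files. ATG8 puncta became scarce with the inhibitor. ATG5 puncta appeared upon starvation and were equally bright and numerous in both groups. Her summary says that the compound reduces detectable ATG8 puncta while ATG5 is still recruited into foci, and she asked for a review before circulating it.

Her reading is sound. Images become misleading about recruitment when an early marker turns diffuse, because protein on tiny, scattered membranes can resemble free protein. Claiming failed recruitment would then require membrane fractionation.

Here, ATG5 still forms starvation-induced puncta of normal brightness and number, so its recruitment into foci is directly visible. She also describes the ATG8 result simply as fewer detectable puncta, without claiming lost lipidation or membrane binding. Her matched settings and coded counts support both statements, and she can circulate the summary as written.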